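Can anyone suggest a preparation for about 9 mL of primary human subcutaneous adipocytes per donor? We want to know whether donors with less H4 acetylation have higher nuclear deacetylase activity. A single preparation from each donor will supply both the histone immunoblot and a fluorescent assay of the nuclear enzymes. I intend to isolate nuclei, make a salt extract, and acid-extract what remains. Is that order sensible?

Yes. Isolating nuclei is a poor bargain when you want only histones from these cells, because homogenizing them whole in 0.33 M sulfuric acid yields two to three times as much protein, mostly histone. Your preparation must also supply working nuclear deacetylases, however, and acid would denature or precipitate them.

Lyse the cells gently, remove the fat, and pellet the nuclei. Make your salt extract on ice, spin, and reserve the supernatant for the activity assay. Only then add acid to the chromatin pellet to release H4. Keep the order you proposed.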